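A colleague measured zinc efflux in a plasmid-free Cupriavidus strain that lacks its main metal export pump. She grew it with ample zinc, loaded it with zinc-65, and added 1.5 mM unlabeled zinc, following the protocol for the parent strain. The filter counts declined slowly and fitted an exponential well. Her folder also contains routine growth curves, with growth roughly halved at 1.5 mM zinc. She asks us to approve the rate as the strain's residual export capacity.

The chase concentration equals this strain's half-inhibitory concentration for growth (IC50). At that dose, zinc can accumulate massively, inhibiting the cells or diluting the tracer inside them. Measured efflux may be a third to a half lower than with a tenfold weaker chase, and a good exponential fit would not reveal it.

She should repeat the assay at 150 µM, with doses on either side, a large excess over tracer, and an unchased control. Parallel samples should go for ICP-MS before and after each chase, because counts say nothing about unlabeled zinc. A 100 µM EDTA chase would help expose continuing tracer uptake.

After fitting C(t) = C0 × exp(−kt), she should compare k, k × C0 and retained label, checking C0 against the actual load. If 1.5 mM gives slower loss and far more cellular zinc, she should use a lower dose.

Support for this effect is narrow, so the repeat is the test. Meanwhile, we cannot call her rate export capacity, since tracer flux also depends on how much of the exportable zinc is labeled.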